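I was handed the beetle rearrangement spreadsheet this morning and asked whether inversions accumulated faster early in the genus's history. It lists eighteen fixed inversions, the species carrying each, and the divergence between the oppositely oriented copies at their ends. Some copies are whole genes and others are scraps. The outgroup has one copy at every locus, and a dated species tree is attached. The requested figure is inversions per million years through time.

First I need to place every inversion between its carriers' last common ancestor and their split from the nearest noncarriers, then divide counts by branch duration. Plotting copy ages could manufacture an early burst, because the whole genes may be older tandem pairs that inversions later pulled apart. Neither parsimony nor the outgroup excludes that. I'll use a copy age only when it fits the branch and the alignment suggests staggered breaks, with shared spacer or truncated genes. The rest are rough maxima, assuming no subsequent conversion. There's no established correction factor, so I'll check each locus.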